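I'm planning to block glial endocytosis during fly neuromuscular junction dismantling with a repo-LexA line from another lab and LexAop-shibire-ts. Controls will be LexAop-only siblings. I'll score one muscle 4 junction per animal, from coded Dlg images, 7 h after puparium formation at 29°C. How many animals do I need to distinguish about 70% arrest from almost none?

People usually warn about counting several junctions from one animal as independent, but you're scoring only one each.

Look instead at "almost none", which assumes that a borrowed, engineered line is blank for your readout. Workhorse strains have activities nobody selected them for, and these get booked to the experiment. E. coli, for example, can deliver a supposedly unmodified protein with phosphate attached, probably by its own kinases, making an added enzyme look active.

Your supposed blank is the LexA driver. If it hinders dismantling, you'll get a convincing difference from very few animals and wrongly credit glial endocytosis. Its counterpart repo-GAL4 can produce 50-70% arrest under your conditions without shibire, while effector-only controls look nearly normal. That could cover your entire expected effect. As the cause is unknown, it may or may not extend to LexA.

Before fixing a sample size, pilot three crosses together: driver × effector, driver × background and effector × background. Base the power calculation on the gap between the experimental group and the higher control. If repo-LexA alone arrests most junctions, extra animals won't restore the lost range, so backcross or replace it and measure the baseline again.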